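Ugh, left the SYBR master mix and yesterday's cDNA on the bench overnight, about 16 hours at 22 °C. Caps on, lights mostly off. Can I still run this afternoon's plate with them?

Yes, go ahead. Hot-start SYBR mixes generally tolerate a night at 22 °C, cDNA is stable for that long in a clean, capped tube, and a little room light is unlikely to have hurt the dye.

Put both on ice or in the fridge until you set up, then mix gently and spin down to collect any condensation. Use your usual volumes and cycling program, with a few checks on the same plate:

- Include a properly stored template that you have run before. A Cq within about half a cycle of its usual value, at the same threshold, means the mix is working normally.
- Run no-template controls and the melt curve, looking for your usual single product peak.
- If you have properly stored mix to spare, run one sample in triplicate with each mix for a direct comparison.

The main exception is mix that already had primers added, or one without a hot-start enzyme. I would replace that, since primer dimers or lost activity could cost you the plate.

If the control comes up late, repeat with fresh mix. Remake the cDNA only if the control looks normal but your samples' reference genes are clearly later than usual. Otherwise, keep the data, mark the tube of mix and use it up first.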